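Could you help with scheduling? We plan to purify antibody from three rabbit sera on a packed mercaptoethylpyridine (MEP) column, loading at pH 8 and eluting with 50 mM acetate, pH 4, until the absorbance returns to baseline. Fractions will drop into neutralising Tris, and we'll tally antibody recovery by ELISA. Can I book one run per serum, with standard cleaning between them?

Acid damage while fractions wait is the obvious concern, but yours are neutralised on collection.

The dilute eluent could matter more to a timetable. When much adsorbent sits in one small portion of liquid, a mild eluent may leave most of the load behind, forcing repeats. MEP particles at about 20 mg/mL can give up under 20% of their antibody in your buffer, against roughly 75%, at lower purity, in 0.5 M acetate, with little gained by acidifying further. Experience differs between labs, so that needs checking in any batch method.

That difficulty arises in a concentrated, closed suspension, though, and you have a column. Flow continually renews the buffer and carries released antibody away, which is the use this eluent was designed for. Keep the 50 mM acetate, book your three runs, and tally recovery as planned.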